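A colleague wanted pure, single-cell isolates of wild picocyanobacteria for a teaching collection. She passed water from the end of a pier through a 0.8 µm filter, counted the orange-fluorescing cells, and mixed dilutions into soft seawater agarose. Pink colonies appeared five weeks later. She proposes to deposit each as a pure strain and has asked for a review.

These colonies may harbor bacteria that swam through the gel. Grow them up until heterotrophs are a minority, then spot about one cyanobacterium per 10 µL onto a 0.2 µm membrane freshly laid over soft nutrient agarose containing 100,000 live helper bacteria/mL. Let the drops dry fully. Drying immobilizes contaminants, while the helpers' chemical support still crosses the membrane.

Colony numbers close to the cell input support clonality. Success varies by strain, so deposit only lines that leave marine broth clear and contain no SYBR-stained cells lacking chlorophyll.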